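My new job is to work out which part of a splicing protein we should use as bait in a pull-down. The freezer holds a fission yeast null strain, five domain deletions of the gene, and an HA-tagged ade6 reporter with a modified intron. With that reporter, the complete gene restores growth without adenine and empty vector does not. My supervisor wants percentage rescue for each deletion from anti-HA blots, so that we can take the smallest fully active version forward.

Percentage rescue will be 100 × (deletion − empty vector) / (complete gene − empty vector), using full-length HA signals corrected for loading. Everything rests on that denominator being comfortably larger than the noise.

So far I only know that the complete gene permits growth. Cells can get by on less Ade6 than I can see on a membrane, and such a tidy plate result may mean that the intron hardly splices even with full rescue. Active and inactive fragments would then look alike, and I could pick the wrong bait.

I'll therefore blot the two controls first. If the complete gene gives a solid band, I can proceed. Otherwise I'll shorten the gap between branchpoint and acceptor in several steps toward 12 nucleotides, and plate and blot both controls with each version. I want an intermediate reporter with an obvious rescued band and a much weaker empty-vector band. It doesn't matter if the null now grows, though the most efficient version could mask its defect.

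All five deletions get blotted with that reporter and spotted with the old one.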